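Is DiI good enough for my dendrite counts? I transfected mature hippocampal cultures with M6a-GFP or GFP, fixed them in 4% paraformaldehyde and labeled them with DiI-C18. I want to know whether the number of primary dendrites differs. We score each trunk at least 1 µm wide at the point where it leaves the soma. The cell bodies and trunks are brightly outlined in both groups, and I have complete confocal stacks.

Most people would simply count trunks in the DiI channel using one rule for both groups, and that is the right choice here.

DiI becomes a concern with M6a when you count or measure its fine membrane tubules, which can be just 100–200 nm across. The dye may not fill them, and fixation can shorten or remove delicate protrusions. An analysis of those structures could therefore underestimate the effect in the overexpressing cells despite identical preparation.

You are scoring trunks at least 1 µm wide where they join the soma. These are sturdy structures that routine fixation preserves, and you can see them clearly in both groups. A fine tubule would fail your width criterion whether it was stained or not, so missing it cannot lower your count.

Go ahead with the stacks you have. Use GFP to identify transfected neurons, then score coded DiI images, stepping through each stack to separate overlapping trunks. Compare dendrites per neuron across independent culture preparations. You do not need new constructs or another dye.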